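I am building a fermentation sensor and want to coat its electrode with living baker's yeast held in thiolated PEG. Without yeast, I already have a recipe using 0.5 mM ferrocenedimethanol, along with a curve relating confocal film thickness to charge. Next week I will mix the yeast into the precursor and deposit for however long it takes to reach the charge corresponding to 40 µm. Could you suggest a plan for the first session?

Spend it choosing the mediator concentration with yeast present. Live cells probably divert oxidized mediator, so your target charge may produce hardly any gel, and extra time helps only once oxidant supply outpaces that loss. Start at 5 mM and +0.8 V, then test 0.5–5 mM for 10–120 s. Plot rinsed film thickness against charge for each concentration. Where the curve stays flat, add mediator, and tune time only well above that range. E. coli needs more than about 2 mM, but that figure is unverified for yeast, so rely on your own curves.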